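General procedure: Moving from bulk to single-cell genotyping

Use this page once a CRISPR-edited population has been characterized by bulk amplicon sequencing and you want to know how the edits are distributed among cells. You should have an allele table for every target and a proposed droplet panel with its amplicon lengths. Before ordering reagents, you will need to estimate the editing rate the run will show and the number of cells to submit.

1. For each target, find the edited fraction E and the proportion L of edited reads with deletions over about 40 bp. Short droplet amplicons can under-report these despite intact primer sites, so copying the bulk rate can leave you short of cells.
2. Subtract common deletion lengths from the amplicon length. Flag products under roughly 170 bp, which may be recovered poorly. A longer amplicon with reads covering the cut is worth testing, though unproven.
3. **For unvalidated short amplicons, plan on E × (1 − L), the small-indel frequency.** Thus E = 0.75 and L = 0.40 give 45%. If missed alleles are excluded, divide by (1 − E × L), but budget on the lower value.
4. Pilot both assays on one population, since these estimates have little evidence behind them. Compare allele rates and deletion lengths. Remove the discount if long deletions are rare or recovered.
5. Divide the biallelic cells required by the pilot's biallelic fraction and genotyping rate, because only cells identified as biallelic are usable.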